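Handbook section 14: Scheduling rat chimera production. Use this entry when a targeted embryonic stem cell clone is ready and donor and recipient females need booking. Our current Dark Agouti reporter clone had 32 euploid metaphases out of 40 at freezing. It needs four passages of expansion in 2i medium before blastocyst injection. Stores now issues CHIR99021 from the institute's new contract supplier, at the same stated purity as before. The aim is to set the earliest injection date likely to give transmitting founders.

1. Before booking, split one thaw between old and new CHIR99021, leaving the other vials frozen. Changing supplier can double aneuploidy or worse despite matching purity, although how often is unknown.
2. Grow both for at least three passages, because damage can appear that soon.
3. Karyotype about 55 metaphases each, because healthy growth does not reveal chromosome loss.
4. Adopt the new product only if euploidy meets our injection threshold and the difference's 95% interval excludes an unacceptable drop. Otherwise expand unexposed cells in the old product, since aneuploidy reduces germline transmission.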